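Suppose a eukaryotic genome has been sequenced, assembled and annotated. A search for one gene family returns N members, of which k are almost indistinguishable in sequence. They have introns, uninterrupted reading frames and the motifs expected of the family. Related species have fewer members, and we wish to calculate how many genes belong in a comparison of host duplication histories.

First reconstruct the whole repeated unit surrounding the k genes, because gene structure cannot reveal what was copied. A unit of length L present n times occupies about nL bases. Its total nonoverlapping matches, M, therefore give n ≈ M/L. Each insertion has two ends, so J host junctions also give n ≈ J/2.

One gene per unit predicts k ≈ n. If the unit encodes viral polymerase and structural proteins, one viral gene could thus explain the entire expansion. Confirm which V genes lie inside it, leaving N − V candidates to assess as host genes.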